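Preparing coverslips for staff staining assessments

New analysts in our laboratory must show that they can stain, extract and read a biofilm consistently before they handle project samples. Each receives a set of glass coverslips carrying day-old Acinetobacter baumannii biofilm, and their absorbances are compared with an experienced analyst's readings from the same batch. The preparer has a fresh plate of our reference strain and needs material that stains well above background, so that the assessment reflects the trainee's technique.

The most important choice is to grow the starter without shaking. It is tempting to use any available shaken culture and adjust its density, but cells carry their history through dilution. At equal OD, a standing starter produces far heavier biofilm on glass a day later. Follow these steps under our usual containment for this organism.

1. Pick a fresh colony into low-salt LB (1% tryptone, 0.5% yeast extract, 0.5% NaCl). This broth favors production of quorum-sensing signals.
2. Stand the culture at 37°C for about 24 hours, labeled "Do not shake." The signals accumulate in still cultures and probably prepare cells to attach, although that explanation is unproven. Record the lack of agitation, and use the same vessel, volume and age each time so that batches are comparable.
3. Mix at harvest, read OD600 and dilute promptly to 0.05 in fresh low-salt LB. Multiply the final volume by 0.05 and divide by the reading to find the starter volume. Do not insert a shaken subculture, because it may cancel the advantage.
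4. Support 18 mm coverslips vertically in a 12-well plate, with 3 mL per well, for 24 hours at 37°C. This strict aerobe tends to form weak, uneven biofilm in ordinary microtiter assays. Include coverslips in sterile broth to measure background.
5. Have each analyst dry the coverslips, stain for 20 minutes in 0.04% crystal violet, wash, extract in 33% acetic acid and read at 600 nm. The dye reports biomass and does not establish viability.

Qualify each strain before using it for assessments, since the gain cannot be predicted closely. Run at least three independent cultures each way, standing and shaken, with matching ages and inoculum densities. Divide the standing signal by the shaken signal after subtracting blanks, and confirm that scatter is well below the handling errors you need to detect. If a batch is faint, review step 2 before incubating longer or replacing the strain.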